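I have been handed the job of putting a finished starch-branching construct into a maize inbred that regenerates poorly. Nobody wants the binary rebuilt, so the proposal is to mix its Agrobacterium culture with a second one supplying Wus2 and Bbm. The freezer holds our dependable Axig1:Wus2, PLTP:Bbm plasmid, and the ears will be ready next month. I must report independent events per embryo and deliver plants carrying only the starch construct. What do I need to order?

I should order a helper with a strong promoter, such as PLTP, on Wus2 as well as Bbm. My first thought was the freezer plasmid, but it earned its reputation in cells that made their own WUS. The cells I want will never receive Wus2. They need enough protein from next door, and weak Axig1 may leave me with no plants. PLTP on Bbm alone does not appear to compensate.

I will start with both cultures at OD550 0.7, mix nine parts starch culture to one part helper, and include each alone as a control. I will select only for the starch construct's marker, keep plants that are PCR-positive for the trait and negative for both morphogenes, and separate siblings by their T-DNA junctions.

The evidence against Axig1 is thin, although strong Wus2 expression has support in maize. I can check by running both helpers on embryos from the same ears. My embryo order should follow that pilot's event rate, since sorghum yields may not transfer. If delivery is good but transgenic shoots never appear, I will revisit Wus2 expression before asking for more ears.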